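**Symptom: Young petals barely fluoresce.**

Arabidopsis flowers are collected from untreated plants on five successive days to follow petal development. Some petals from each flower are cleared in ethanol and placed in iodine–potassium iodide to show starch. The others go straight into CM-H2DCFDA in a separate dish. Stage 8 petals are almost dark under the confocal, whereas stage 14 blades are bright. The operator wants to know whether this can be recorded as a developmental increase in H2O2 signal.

**Diagnosis:** Yes, this is the normal pattern. H2O2 is barely detectable before about stage 10 and peaks around stage 14.

Potassium iodide complicates interpretation when living buds receive it repeatedly as they develop. Scavenging H2O2 for days can raise the superoxide signal in mature petals, leaving two possible causes for any phenotype. Reports of that effect are mixed, so anyone dosing buds should check with dihydroethidium. Here, however, iodide touches only detached petals already killed in ethanol. The fluorescent petals never encountered it, and no extra superoxide control is needed.

**Action:** Continue with the ordinary stain. Load petals for 30 minutes with 10 µM CM-H2DCFDA in 50 mM phosphate buffer at pH 7.4, and wash three times. Excite at 488 nm and collect 500–570 nm. Choose the gain on stage 14 petals and keep it for every stage. Compare background-subtracted intensities from the middle of the adaxial blade. Record the increase as a relative signal, because the dye is not perfectly specific.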